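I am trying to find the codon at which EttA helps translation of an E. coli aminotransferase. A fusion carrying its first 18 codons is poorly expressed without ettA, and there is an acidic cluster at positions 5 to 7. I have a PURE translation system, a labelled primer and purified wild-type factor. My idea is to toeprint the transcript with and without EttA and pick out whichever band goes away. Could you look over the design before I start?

Your bands will come from ribosomes that stay put long enough to block primer extension. Ribosomes making an acidic peptide may fall off instead, so both lanes could look identical even at a true rescue site.

Add EttA-EQ2 as a third treatment. Unable to hydrolyse ATP, it remains on ribosomes and can capture them at the cluster. Repress it until induction when preparing it, since it arrests growth.

Run buffer, wild-type EttA and EQ2 on your transcript and on a copy with positions 5 to 7 neutralised to asparagine or glutamine. Begin with 5 µM protein. An EQ2 start-codon band is expected, but reduce the dose if that is all you see. Include retapamulin markers, ladders and ribosome-free reactions.

Trust only internal bands that neutralisation abolishes under matching treatment. A buffer band cleared by EttA indicates a rescued stall, while one revealed by EQ2 suggests an unstable complex. The P site is roughly 15–16 nucleotides upstream. Experience with this approach is limited, so verify the site with point mutations in your fusion.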